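This entry is for measuring how much of the Drosophila wing pouch is covered by Minute (Rp+/−) loser clones in mosaic third-instar discs. Minute cells cover less of the pouch in males than in females, so pooling the sexes can make a female-rich sample look rescued and a male-rich sample look enhanced. The overlap can be slight: with RpS3+/− flip-out clones, the male can have lower coverage in more than nine out of ten male–female pairs.

The gap depends on the Minute genotype and is not an artefact of X-linked FLP dosage or the flip-out construct. Minute cells probably grow more slowly relative to their wild-type neighbours in males, since border apoptosis in late third-instar RpS3+/− flip-out clones shows no detectable sex difference. The alternatives are a difference in developmental timing, or cumulative cell loss that one late stain misses. Whether the gap is intrinsic to Minute cells or driven by competition is unknown, so report it as lower coverage without claiming stronger competition.

To check your experiment, sex about 15 larvae of each sex per genotype from one heat-shock batch, taking both sexes from the same vial. Compare coverage (loser area divided by pouch area) between males and females of each genotype, and see whether the experimental effect holds within each sex. If the sexes differ, the first thing to try is using one sex throughout or analysing each separately.

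Coverage also varies between batches within one sex, so include same-sex controls in every batch.

Measure border death alongside coverage, because inhibiting apoptosis in Minute wing clones can reduce death without increasing coverage. One way is to stain for cleaved Dcp-1 at 1:2500 and image the whole pouch in 1 µm Z-steps. Score the fraction of apoptotic loser cells within 8 µm, or about two cell diameters, of the clone border.

The coverage gap holds for RpS3 and RpL27A, for flip-out and mitotic recombination clones, and with X-linked or autosomal FLP. It also persists with Xrp1 knockdown or heterozygosity. For other Rp genes, tissues, stages, diets or types of competition, record sex as a cheap precaution without assuming the direction. In Myc supercompetition, loser elimination can be greater in females.

Pooling is reasonable for neutral wing clones, whose coverage shows no detectable sex difference. For Minute clones, sex the larvae and compare coverage within one sex by default.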